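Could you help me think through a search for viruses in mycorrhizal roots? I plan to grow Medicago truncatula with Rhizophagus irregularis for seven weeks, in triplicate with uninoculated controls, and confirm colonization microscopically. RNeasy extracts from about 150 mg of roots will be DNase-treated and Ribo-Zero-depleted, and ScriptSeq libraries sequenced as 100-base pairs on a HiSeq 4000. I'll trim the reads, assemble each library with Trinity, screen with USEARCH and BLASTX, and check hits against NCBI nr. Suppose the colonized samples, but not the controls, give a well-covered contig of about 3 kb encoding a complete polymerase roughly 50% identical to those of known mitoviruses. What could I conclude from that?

A mitovirus lives as unencapsidated RNA inside mitochondria, copied by the single polymerase it encodes. At seven weeks, such a molecule would be in living hyphae and arbuscules within the root. Washing tears away external mycelium and interrupts the fungus's normal activity, but minutes of handling would not change the viral sequence. Freezing and guanidinium then halt nucleases, and the RNA passes through DNase treatment and ribosomal depletion without needing a poly(A) tail. Losses could reduce coverage, but could not create a coherent 3 kb coding sequence.

The molecule might instead have been transcribed from a virus-derived insertion, since plant genomes carry mitovirus remnants. These are usually fragmentary, however, and a plant copy should also appear in the controls. A fungal insertion is not excluded, but a complete polymerase on a genome-sized contig favours a virus.

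It might also have lived in another fungus arriving with the inoculum, which would likewise be absent from controls. Good coverage across colonized replicates makes a minor contaminant less likely than the abundant, microscopically confirmed symbiont.

The reasonable conclusion is that the colonized roots contain a probably new mitovirus species, represented by a coding-complete genome and most likely hosted by R. irregularis. About 50% identity is well below usual species thresholds. RT-PCR on clean spores, negative PCR on their DNA, and detection of the negative strand would confirm the host and replication, while RACE would establish the ends. The result says nothing yet about effects on the symbiosis.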